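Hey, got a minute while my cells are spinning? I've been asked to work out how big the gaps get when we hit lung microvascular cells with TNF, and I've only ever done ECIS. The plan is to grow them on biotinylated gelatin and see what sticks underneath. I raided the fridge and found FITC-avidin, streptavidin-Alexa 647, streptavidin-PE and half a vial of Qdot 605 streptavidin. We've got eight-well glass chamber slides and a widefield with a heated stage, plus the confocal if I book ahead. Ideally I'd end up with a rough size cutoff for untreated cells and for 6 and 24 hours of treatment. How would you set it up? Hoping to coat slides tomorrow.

Go ahead and coat, but expect a coarse bracket at best. Avidin and streptavidin-647 are both roughly 6 to 7 nm, streptavidin-PE around 15 nm and the Qdots 15 to 20 nm. TNF gaps can reach microns, so everything may pass. I'd use streptavidin-647 and PE, and order 40, 100 and 200 nm streptavidin beads. Leave out the Qdots: they may cross through the cells themselves, which could make intact junctions seem open to 20 nm particles.

Coat with 0.25 mg/mL biotinylated gelatin overnight at 4 °C, then grow cells two days past confluence. Stagger 10 ng/mL TNF so the untreated, 6 and 24 hour wells finish together. Use one probe per well, since they compete, and include cell-free and biotin-blocked probe controls.

Rinse with warm HBSS containing calcium, magnesium and 1% BSA, because biotin in medium blocks binding. Add probe (about 50 to 100 nM for the proteins) for three minutes, wash, fix in 4% formaldehyde and stain VE-cadherin. Skip methanol, which ruins PE.

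Quantify on the widefield, normalising each probe to its cell-free well. Book the confocal to confirm the signal is beneath the cells and measure large gaps directly. Report the largest probe showing junctional labelling as a lower bound on opening size, and don't count diffuse signal under cell bodies.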